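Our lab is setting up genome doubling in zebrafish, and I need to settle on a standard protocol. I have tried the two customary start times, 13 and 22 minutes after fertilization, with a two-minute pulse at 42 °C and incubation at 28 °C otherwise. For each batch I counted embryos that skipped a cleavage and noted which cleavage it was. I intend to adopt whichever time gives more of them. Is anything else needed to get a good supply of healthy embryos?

Add an 18-minute start, and choose by health. Skipped cleavages indicate doubling, yet at the customary times you should expect most stalled embryos to be deformed or dead a day later. Those times hit converging pronuclei and early mitosis, both sensitive stages. Between them lies a better-tolerated gap of about two minutes, as fusion finishes and before prophase. Interpolating between your two points cannot reveal it.

Locate that gap by fixing untreated, synchronously fertilized embryos every two minutes from minute 10 to 30 and staining DNA, α-tubulin and γ-tubulin. Then split several clutches among starts two minutes apart around it, retaining your original times.

Collect embryos one division behind controls at 35–45 and 50–60 minutes. Either stall type can develop well, but reject irregular cleavage and acellular patches. For each start, calculate:

Yield = fraction stalling cleanly × fraction of those normal at one day × fraction of those inflating swim bladders at five to seven days.

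Omit the last term for tetraploids, and verify ploidy with chromosome spreads. Higher yield per egg at 18 minutes is unproven, so let your counts decide.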